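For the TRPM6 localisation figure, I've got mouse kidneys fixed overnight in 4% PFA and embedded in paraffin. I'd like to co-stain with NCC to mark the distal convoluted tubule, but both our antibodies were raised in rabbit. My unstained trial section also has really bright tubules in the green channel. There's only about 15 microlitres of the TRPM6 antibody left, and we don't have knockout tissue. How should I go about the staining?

I'd stain sequentially with tyramide amplification, doing TRPM6 first in far-red, stripping the antibodies with heat, then staining NCC in red. The deposited tyramide survives stripping, which solves the two-rabbit problem, and amplification stretches your antibody. The green signal is normal kidney autofluorescence, mostly from proximal tubules, so leave that channel empty and use it for anatomy.

Cut 4 micrometre sections onto charged slides and work out the stripping with NCC first. Dewax, retrieve for 20 minutes at about 95 °C in Tris-EDTA pH 9 (or citrate pH 6 if your antibody is known to prefer it), quench with 3% hydrogen peroxide for 10 minutes, and block. Titrate TRPM6 overnight at 4 °C, starting around its usual dilution and going five and twenty times weaker. With a hydrophobic pen, 50 microlitres covers a section, so 1:500 costs only 0.1 microlitres.

Follow with anti-rabbit HRP polymer, which avoids kidney's endogenous biotin, and tyramide for 5 to 10 minutes. Strip in citrate at 95 °C for 15 to 20 minutes, reblock, then apply NCC, an ordinary fluorescent secondary and DAPI. If autofluorescence still intrudes, try TrueVIEW before mounting.

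The essential control is a section stained for TRPM6 and stripped, then given the second secondary without NCC antibody. It should be blank in red. Both proteins are apical in the same cells, so carryover would look exactly like your hoped-for result. Include a no-primary section and single stains too.

Without knockout tissue, apical signal confined to NCC-positive tubules is good supporting evidence. RNAscope for Trpm6 or an antibody against a different epitope would strengthen it, whereas peptide blocking proves little about specificity.

If tyramide isn't available, stain adjacent 2 to 3 micrometre sections with one antibody each and match the tubules, which is enough to identify the segment. For lots of co-staining, buy a sheep or guinea pig NCC antibody. Mouse anti-parvalbumin also works, but marks only the early distal convoluted tubule.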